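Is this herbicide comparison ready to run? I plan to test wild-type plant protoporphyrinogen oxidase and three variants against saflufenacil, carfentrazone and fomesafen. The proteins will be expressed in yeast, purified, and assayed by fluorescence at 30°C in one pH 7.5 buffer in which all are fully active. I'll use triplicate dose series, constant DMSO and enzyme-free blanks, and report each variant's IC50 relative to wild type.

**Best answer:** Several compounds at one pH resembles a familiar trap, in which the common condition puts some candidates at a disadvantage. In yeast growth assays, saflufenacil does better at pH 3 and carfentrazone at pH 6, doses can run to hundreds of times the enzyme IC50, and fomesafen may not work at all. Sensitive strains then grow and look resistant.

That problem probably arises from having a living cell between the herbicide and its target, since all three compounds can inhibit purified enzyme potently in a single buffer. Uptake probably explains saflufenacil's behaviour, though the others remain unexplained. Your proteins are purified, so there is no cell to exclude, expel or metabolise anything, and you measure inhibition directly.

Go ahead with your single buffer and ordinary enzyme-scale concentrations. Subtract the blanks, fit initial rates against dose, and report the ratios for each herbicide.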